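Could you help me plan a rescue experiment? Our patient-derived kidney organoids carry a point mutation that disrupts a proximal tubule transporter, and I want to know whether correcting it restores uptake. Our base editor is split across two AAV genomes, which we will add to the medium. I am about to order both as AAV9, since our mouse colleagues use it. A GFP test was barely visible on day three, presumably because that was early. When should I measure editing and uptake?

Hold the order until you have tested AAV6. AAV9 often performs poorly in culture despite its record in animals. AAV6 can label most human renal epithelial cells, while AAV2 and AAV9 leave most unlabelled, even in a fully exposed monolayer. Your editor needs both halves in one cell, so poor delivery could make a useful correction look ineffective at every time point.

1. Obtain one GFP cassette packaged in AAV6 and AAV2, with AAV9 as your reference. Reserve untransduced controls, and include renal epithelial monolayers to help separate capsid performance from tissue access.

2. Count a spare monolayer well and dissociated sibling organoids. Begin at 100,000 vector genomes (vg) per cell. The volume in mL is cell number × dose ÷ titre in vg/mL, so 50,000 cells need 5 µL of a 1 × 10^12 vg/mL stock.

3. Put one intact, mature organoid in suspension in each well of a low-adhesion 96-well plate, and pipette vector into the medium.

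4. Image at 72 hours, then dissociate and measure GFP among live single cells, setting gates with the controls.

5. Section additional organoids, because a glowing surface can conceal a dark centre. Stain with LTL for proximal tubules, which your assay depends on, and PODXL for podocytes. Support for AAV6 in organoids is limited and rests on imaging, so verify coverage of your target cells.

6. Package the editor in the winning capsid and titrate again. Keep the lowest dose that gives enough coverage without lowering viability or raising injury markers.

7. Measure editing and uptake over several weeks, for example on days 10, 20 and 30, beside a non-targeting control.

Even with widespread GFP, a split editor may correct only a few percent of alleles, and editing need not rise steadily. Interpret unchanged uptake only once you know how much correction you achieved.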